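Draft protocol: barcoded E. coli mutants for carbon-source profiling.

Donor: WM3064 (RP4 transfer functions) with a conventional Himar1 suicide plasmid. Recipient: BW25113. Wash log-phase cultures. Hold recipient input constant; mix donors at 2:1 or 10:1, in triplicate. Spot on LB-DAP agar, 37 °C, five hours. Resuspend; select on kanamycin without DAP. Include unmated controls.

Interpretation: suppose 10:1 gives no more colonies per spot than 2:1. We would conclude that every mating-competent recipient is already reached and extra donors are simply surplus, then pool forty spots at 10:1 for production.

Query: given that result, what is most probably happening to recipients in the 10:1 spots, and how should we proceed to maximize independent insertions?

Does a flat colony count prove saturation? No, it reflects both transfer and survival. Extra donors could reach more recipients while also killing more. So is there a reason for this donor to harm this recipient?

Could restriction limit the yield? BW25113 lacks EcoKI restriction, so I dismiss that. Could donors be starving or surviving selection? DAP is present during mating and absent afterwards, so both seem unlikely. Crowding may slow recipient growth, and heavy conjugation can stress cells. What normally limits that stress? A cell that receives natural RP4 makes an entry-exclusion protein, TrbK, which curbs further mating. A conventional suicide plasmid lacks that gene. Calling extra donors surplus assumes that a recipient, once reached, is left alone. Here it can have its envelope breached again and again for five hours, with ten donors per cell.

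So recipients at 10:1 are probably being killed by repeated conjugation, or lethal zygosis, cancelling any extra transfer. Unmated controls on kanamycin cannot show this, and pooling forty such spots could waste many independent insertions.

I would repeat the pilot at 1:1, 2:1 and 10:1 beside donor-free spots, counting viable recipients on LB without DAP or kanamycin. Survival falling with donor excess would support killing. Then I would scale up at the lowest ratio giving full colony yield per spot. If that yield is too small, add trbK with a recipient-active promoter to the transferred DNA, since a copy left in the donor cannot protect recipients.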